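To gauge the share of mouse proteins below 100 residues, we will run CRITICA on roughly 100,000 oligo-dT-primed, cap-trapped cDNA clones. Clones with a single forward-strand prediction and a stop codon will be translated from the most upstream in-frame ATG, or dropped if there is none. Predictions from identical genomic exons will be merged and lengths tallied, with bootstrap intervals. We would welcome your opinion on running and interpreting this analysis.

Let's follow one message from the cell to our histogram. Oligo-dT captures its tail, but can also prime at an internal A-rich stretch. If that cuts off the coding region, our stop-codon requirement removes the clone. An incompletely spliced RNA can get through, however, with an intron supplying an early stop.

Next, reverse transcription may stall, leaving us to mistake an internal ATG for the start. Cap trapping selects against exactly those copies. For a survivor to look short, it must begin within roughly the last hundred codons, retain an ATG and still score as coding. If roughly 5% of clones begin inside a coding region and a tenth of those qualify, we gain 500 false short calls. Among a few tens of thousands of merged proteins, that is one or two percentage points, since unique fragments do not collapse as intact copies do. We would need several times that leakage to create a short class of around a tenth. We can check by comparing the share among calls with an upstream in-frame stop or independent support for their transcription start.

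Then cloning and CRITICA leave some things behind. Very small cDNAs can be lost, and tiny or poorly conserved coding regions offer little statistical evidence. We therefore undercount the smallest proteins, which we can gauge from recovery of curated examples by length. Merging finally removes repeated copies but keeps splice variants, including those with retained introns.

We can run the analysis as planned, and would expect a short share on the rough order of a tenth, with 5′ truncation a modest bias. We should describe it as the share of distinct predicted proteins, flag retained introns, and report separately the loci whose longest product is under 100 residues, which will be considerably fewer. The bootstrap intervals will cover sampling variation only.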